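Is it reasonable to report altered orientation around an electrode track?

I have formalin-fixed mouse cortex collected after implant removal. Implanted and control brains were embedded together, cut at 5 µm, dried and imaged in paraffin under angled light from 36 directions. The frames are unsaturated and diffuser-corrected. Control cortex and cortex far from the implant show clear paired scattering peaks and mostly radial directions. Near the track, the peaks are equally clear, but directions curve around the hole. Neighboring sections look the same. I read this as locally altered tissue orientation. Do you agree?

Best answer: Yes, that reading fits what you describe.

I would hesitate over a cortical map made after xylene dewaxing. At that stage gray matter directions are lost in noise, even while white matter looks fine, and staining gives only a partial recovery. A disorderly patch could then reflect preparation alone. However, you imaged both groups in paraffin, so that loss of contrast has not occurred. Your clear peaks and repeatable cortical pattern also show that you have usable signal in the gray matter itself.

Continue with the ordinary comparison. Take each peak pair's orientation as (φ₁ + φ₂)/2, modulo 180°, and measure its smallest angle to the local radial direction, from 0° to 90°. Mask the hole and any tears, summarize that angle by distance from the track, and compare it with matching control regions. Use the animal as your unit of replication.

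Report the finding as altered in-plane tissue orientation. Scattering cannot tell axons from other aligned structures, such as those in a scar, so identifying what curves around the track would require specific staining.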